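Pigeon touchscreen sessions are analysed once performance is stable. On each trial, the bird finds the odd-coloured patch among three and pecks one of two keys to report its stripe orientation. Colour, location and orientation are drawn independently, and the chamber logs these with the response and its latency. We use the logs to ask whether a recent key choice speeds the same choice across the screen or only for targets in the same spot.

Each latency comes from a bird that may carry traces of several earlier pecks. The newest trace can act only locally while older ones act elsewhere, so comparing neighbouring trials can miss transfer. Support for this is limited and comes from humans, so test it in your birds.

1. Code key matches as R_k = +0.5 and switches as −0.5 for lags one to eight. Do this before deleting errors, which would shift the lags.
2. Fit one mixed regression containing every lag's key match, location category, their interaction and colour match. The category records whether the current location previously held a target, distractor or nothing, since each may affect speed.
3. Estimate the benefit at changed locations for lag one and a preselected older window, and test their difference. Strict specificity requires both intervals to exclude a meaningful benefit.
4. Replace the key terms with H = Σ R_k λ^(k−1) g(d_k), where λ is retention and d_k is target separation. Compare g = 1, g = 1 only at zero distance, and g = exp(−d/σ) by AIC, fitting λ and σ per bird, because transfer may be partial.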